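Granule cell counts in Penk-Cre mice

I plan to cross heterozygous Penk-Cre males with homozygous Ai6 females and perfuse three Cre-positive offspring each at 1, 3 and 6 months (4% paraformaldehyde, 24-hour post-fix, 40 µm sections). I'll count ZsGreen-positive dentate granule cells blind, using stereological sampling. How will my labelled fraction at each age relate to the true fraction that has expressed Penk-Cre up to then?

Your labelled fraction should closely track the cumulative fraction of surviving granule cells that have expressed Penk-Cre. Cre permanently removes the stop cassette in Ai6, after which the CAG promoter at Rosa26 drives ZsGreen whether or not Penk stays on. Every Cre-positive pup from your cross has one copy of each allele, so dosage is the same throughout.

The reporter could create an age trend of its own if it took months to become visible, faded with age or killed a substantial share of labelled cells. However, ZsGreen in Ai6 is very bright and becomes detectable within roughly days of recombination, which is short beside your intervals of two and three months. Further accumulation makes positive cells brighter without adding to their number. Expression from this locus is stable in adult neurons, and there is little reason to expect appreciable granule cell loss from one copy over six months. Leak through the intact stop cassette is faint beside true labelling, and the fluorescence tolerates your fixation, which is identical at every age.

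The straightforward reading therefore holds. At each age, your count should approximate the true cumulative fraction within sampling error, falling slightly short for cells that have only just switched Cre on or expressed too little to recombine. A rise from 1 to 6 months would mean that additional granule cells have expressed Penk-Cre in the meantime.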